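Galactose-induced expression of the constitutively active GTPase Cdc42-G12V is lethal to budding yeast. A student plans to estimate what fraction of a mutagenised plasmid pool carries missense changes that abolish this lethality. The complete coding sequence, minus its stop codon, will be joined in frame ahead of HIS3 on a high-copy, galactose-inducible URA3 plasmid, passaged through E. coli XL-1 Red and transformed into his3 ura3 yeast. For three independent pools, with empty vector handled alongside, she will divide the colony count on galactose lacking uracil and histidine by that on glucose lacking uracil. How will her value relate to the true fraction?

Let's suppose the student gets a reproducible but wrong fraction, while the empty vector behaves perfectly. That control tells us about transformation and the media, but it never shows that the unmutated fusion kills yeast. We have assumed that Cdc42-G12V stays lethal with His3 attached to its C-terminus.

Many proteins tolerate such a fusion, so we need to ask what this particular end does. Cdc42 finishes with a CAAX motif, CTIL, whose cysteine is geranylgeranylated. That lipid anchors it to membranes and is needed both for normal function and for the lethality of the activated protein. The prenyltransferase recognises the motif only at the extreme C-terminus. Once we remove the stop codon and append His3, the cysteine is internal and goes unmodified. The fusion may fold and bind GTP perfectly well, yet it will behave much like a cysteine-to-serine mutant that cannot anchor.

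Could high-copy expression preserve killing through the neighbouring basic residues, or by soaking up effectors in the cytosol? It might slow growth somewhat, but it would have to prevent nearly all colony formation to rescue our selection, which is unlikely without the lipid. Meanwhile, the His3 portion should supply histidine, so cells with unmutated plasmids will pass both requirements.

We therefore expect a ratio approaching one, limited mainly by plating efficiency on galactose. That will grossly overestimate the true fraction, which after XL-1 Red passage is probably around a percent or less, as a rough estimate. Plating the unmutagenised fusion beside unfused Cdc42-G12V should expose the problem immediately. To get the real number, we should mutagenise the unfused gene with its native C-terminus, select survivors on galactose lacking uracil, and sequence and retest their plasmids to establish the missense share. Moving His3 to the N-terminus would preserve prenylation, but would no longer filter out truncations.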